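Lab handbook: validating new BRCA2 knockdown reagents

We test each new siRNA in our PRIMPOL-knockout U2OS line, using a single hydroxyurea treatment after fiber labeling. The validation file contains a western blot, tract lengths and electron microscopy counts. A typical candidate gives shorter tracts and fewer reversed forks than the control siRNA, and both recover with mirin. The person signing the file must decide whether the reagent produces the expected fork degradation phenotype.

Read this pattern as MRE11-dependent degradation of reversed forks, and approve the reagent after the usual checks. Mirin rescue becomes ambiguous when PRIMPOL repriming competes with reversal, for example after a genotoxic pre-dose, because the inhibitor may then redirect forks as well as protect them. This line has no PRIMPOL, so that concern does not apply.

1. Confirm BRCA2 depletion on the blot, because the phenotype must accompany loss of the intended protein.

2. Check that fibers and microscopy used the same hydroxyurea dose and duration, so that both describe the same condition.

3. Compare tract lengths with the control siRNA across independent repeats. Shortening that mirin prevents shows that nascent DNA is being lost.

4. Compare reversed-fork frequencies from coded grids, since blind scoring limits bias at doubtful junctions. A fall and recovery that match the fiber results link the loss to reversed forks.

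5. Sign the file and record the siRNA lot and treatment conditions, so that the next user can reproduce the phenotype.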